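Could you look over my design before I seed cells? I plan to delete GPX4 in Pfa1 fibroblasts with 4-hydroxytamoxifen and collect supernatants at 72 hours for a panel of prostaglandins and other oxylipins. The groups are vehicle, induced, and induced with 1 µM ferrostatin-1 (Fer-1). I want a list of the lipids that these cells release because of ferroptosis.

A quick reading would call every rise release and every return to vehicle levels ferroptosis dependence. Neither follows. At your dose and time, Fer-1 lowers prostaglandin release even from healthy Pfa1 cells. Also, medium contains oxylipins that live cells deplete, so some rises may just reflect consumption stopping.

Add uninduced cells with Fer-1, counting cells to see whether lower numbers explain any drop, and incubate cell-free medium alongside. Wherever the inhibitor lowers a quantifiable baseline, judge rescue against Fer-1 alone. List a lipid as released only if it exceeds both medium and live-cell supernatant.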